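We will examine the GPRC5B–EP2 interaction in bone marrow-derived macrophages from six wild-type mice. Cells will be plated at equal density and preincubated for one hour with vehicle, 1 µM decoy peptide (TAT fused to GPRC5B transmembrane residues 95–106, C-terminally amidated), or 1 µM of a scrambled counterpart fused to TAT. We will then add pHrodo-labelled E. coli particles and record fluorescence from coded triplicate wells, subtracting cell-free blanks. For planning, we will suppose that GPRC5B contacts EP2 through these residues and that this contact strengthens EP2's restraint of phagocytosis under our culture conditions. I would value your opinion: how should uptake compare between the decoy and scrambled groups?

Uptake should be higher with the decoy than with the scrambled peptide, giving a steeper rise in pHrodo fluorescence and a larger area under the curve. The scrambled group should lie close to vehicle.

EP2 signals through Gs to raise cAMP, which restrains phagocytosis. On your premise, GPRC5B strengthens that restraint by contacting EP2 through residues 95–106. A peptide presenting those residues should compete for the contact, weaken EP2 signalling and allow more particles to be engulfed. The scrambled sequence should not compete. Because EP2 itself remains functional, expect partial relief of inhibition. Its size will depend on how much decoy reaches the receptor and cannot be calculated from the information given.

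The main question for the design is whether a cationic TAT peptide could itself change particle binding, endocytosis or cell health. To account for the comparison, it would have to act differently in the two peptide groups. Both receive the same carrier at the same modest concentration for the same time, with the same amino acid composition, so general TAT effects should largely cancel. The vehicle wells will reveal any shared shift. Nor does the lack of added PGE2 undermine the prediction, since you assume that EP2 restraint already operates in these cultures.

The design suits the question. Average the triplicates and compare decoy with scrambled peptide within each mouse, giving six paired observations, and report the mean increase with its confidence interval.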